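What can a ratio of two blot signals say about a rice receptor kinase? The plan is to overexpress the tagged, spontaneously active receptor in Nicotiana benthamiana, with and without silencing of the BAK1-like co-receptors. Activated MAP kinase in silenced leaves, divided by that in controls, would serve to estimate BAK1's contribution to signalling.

As a simplification, write response R = N × a, where N is receptor amount and a is activity per receptor. Then:

R(silenced)/R(control) = [N(silenced)/N(control)] × [a(silenced)/a(control)].

The measured ratio isolates activity only when N is unchanged. For Arabidopsis SOBIR1 overexpressed in N. benthamiana, this silencing lowers N. If the rice protein follows suit, the ratio confounds both factors.

So blot receptor immunoprecipitated from equal total protein. Real responses need not be proportional, so division cannot repair a drop. If N falls, try dominant-negative BAK1 in unsilenced leaves, remeasure N, and compare phosphorylation per unit of receptor.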